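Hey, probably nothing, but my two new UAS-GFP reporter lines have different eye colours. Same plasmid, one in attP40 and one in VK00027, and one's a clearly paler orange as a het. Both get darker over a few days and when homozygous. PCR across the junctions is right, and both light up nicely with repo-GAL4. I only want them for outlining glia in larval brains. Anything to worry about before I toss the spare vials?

No, that's normal, and you can toss the spares. Mini-white expression depends on the surrounding chromatin, so the same plasmid gives different eye colours at different landing sites. Darkening with age and with two copies is expected too. Your junction PCRs and repo-GAL4 crosses are the checks that matter, and paler eyes needn't mean weaker GFP.

For outlining glia, use whichever looks cleaner at the same imaging settings, or whichever suits your crosses:

- The attP40 insertion is on chromosome 2, so it's the easier one for building a stable stock with repo-GAL4, which is on 3.
- VK00027 is on chromosome 3, which is handy when you need 2 for something else.

Keep two staggered vials of each as ordinary backup, labelled with the landing site.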